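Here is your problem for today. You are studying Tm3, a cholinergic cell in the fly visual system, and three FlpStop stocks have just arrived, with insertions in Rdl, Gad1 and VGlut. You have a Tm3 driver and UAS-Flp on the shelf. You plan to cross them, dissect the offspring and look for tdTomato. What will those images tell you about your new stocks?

A red cell appears when Flp inverts the cassette and GAL4 then drives tdTomato. Both events happen inside somebody else's gene, and if the cell keeps that gene shut, you may see nothing, UAS or no UAS. We suspect silencing, although the evidence is slim and the cassette might simply fail to flip there.

So make a prediction for each gene in this particular cell. Gad1 and VGlut? Tm3 uses neither transmitter, so expect darkness. Rdl? That is a receptor, and a cholinergic cell can listen to GABA. Check the transcript data, and if it is expressed, expect mostly red cells.

Add UAS-GFP and ask, brain by brain, what fraction of green cells are red. Inversion is at least that high.

Now, please don't throw out the dark stocks. Cross them to nSyb-GAL4 with UAS-Flp, where each should light up its own set of neurons. Meanwhile, try your Tm3 driver and Flp on a proven allele. If both tests work, your zero is real and your flies are fine. To learn whether the dark cells flipped, sort them and run orientation-specific PCR.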